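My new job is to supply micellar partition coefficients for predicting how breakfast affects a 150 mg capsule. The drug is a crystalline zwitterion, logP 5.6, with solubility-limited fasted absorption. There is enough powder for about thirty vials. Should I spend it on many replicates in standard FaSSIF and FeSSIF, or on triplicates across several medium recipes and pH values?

The first option stakes everything on one imitation of each intestinal state. When a model has no term for composition, whatever is peculiar to the test fluid gets built into its constants. Repetition cannot reveal that, whereas changing the fluid can.

What is peculiar here is the absence of fatty acid. If those micelles hold more of my drug than intestinal ones do, the simulated fasting subject will absorb too much, and breakfast will seem less important than it is. That direction is known from just one compound, so I have to measure it for mine.

I will take the second option, because oleic acid can cut a lipophilic zwitterion's fasted solubility by about half and push fed solubility up or down according to pH, possibly by changing micelle charge. Alongside the standard media, I will make matched ones containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. Fasted vials go at pH 6.5, and fed vials at 5, 6.5 and 7. Each fasted–fed pair gets its own fit, with the supplemented set preferred until fasted clinical exposure can test it.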